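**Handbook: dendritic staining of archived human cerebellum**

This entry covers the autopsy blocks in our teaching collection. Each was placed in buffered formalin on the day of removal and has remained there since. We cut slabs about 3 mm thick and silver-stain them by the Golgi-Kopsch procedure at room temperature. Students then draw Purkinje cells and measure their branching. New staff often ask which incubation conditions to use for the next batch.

Use the normal room-temperature procedure.

1. **Confirm the storage history.** Brain frozen without fixative digests itself during warm staining, and such tissue calls for about 30 days of Golgi-Cox impregnation in ice water. These blocks went into formalin, which has already halted that digestion.
2. **Trim the slabs evenly.** A consistent thickness gives the reagents similar access to each piece.
3. **Incubate in the dichromate mixture and then in silver nitrate, in darkness, for the usual times.** Leave the jars at room temperature. Chilling would slow diffusion, and it has no established benefit for fixed tissue.
4. **Section a spare piece first.** Golgi staining varies between blocks, so check that branches are filled before committing the batch. If they are not, review the reagents, the incubation times and the length of formalin storage.
5. **Exclude vessels when drawing.** Unperfused autopsy tissue contains vessels that can stain and resemble dendrites.
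6. **Compare cells at matching depths.** Filling can differ between the surface and the centre of a slab.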